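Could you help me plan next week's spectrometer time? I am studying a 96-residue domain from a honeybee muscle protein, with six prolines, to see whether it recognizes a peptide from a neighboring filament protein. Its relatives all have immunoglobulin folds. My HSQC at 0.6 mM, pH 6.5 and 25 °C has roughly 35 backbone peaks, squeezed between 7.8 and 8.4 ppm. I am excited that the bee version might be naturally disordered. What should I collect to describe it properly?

Spectra like yours arise either when a chain is disordered or when folded molecules cluster and tumble so slowly that only their mobile parts give signals. You should have 96 − 6 − 1 = 89 peaks, so those 35 may not represent the whole domain.

Spend most of the week on a sample diluted to about 20 μM. Record it alone, then with increasing CHAPS up to about 10 mM, staying at pH 6.5 and 25 °C. Allow overnight runs and lower the contours. Count dispersed and total peaks, and settle on the least detergent that brings you near 89. Experience with these concentrations is limited, so cross-check particle size by light scattering.

A crop of dispersed peaks points to a folded, aggregating domain. Pursue disorder if a nearly complete, sharp set stays central.

For recognition, leave out CHAPS, which could interfere. Observe ¹⁵N-labeled peptide with a small excess of unlabeled domain, tracking peak heights and positions against a nonbinding control. Check specificity by comparing affinities of fragments with and without your domain.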